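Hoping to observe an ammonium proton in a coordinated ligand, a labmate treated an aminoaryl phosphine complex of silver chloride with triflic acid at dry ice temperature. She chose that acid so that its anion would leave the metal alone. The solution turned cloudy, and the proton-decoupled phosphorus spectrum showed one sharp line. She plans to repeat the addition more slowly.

The missing silver coupling, together with the cloudiness, points to precipitated AgCl and a phosphonium salt. Slower addition is unlikely to help, because she needs an anion that binds silver. One equivalent of cold HCl apparently keeps the metal on phosphorus as a soluble dichloroargentate zwitterion. She should acquire at −70 °C, then warm toward −50 °C until any featureless signal resolves into a doublet under proton decoupling. Further warming risks decomposition. Evidence is limited to one ligand, so she should repeat spectra to establish her own safe range.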